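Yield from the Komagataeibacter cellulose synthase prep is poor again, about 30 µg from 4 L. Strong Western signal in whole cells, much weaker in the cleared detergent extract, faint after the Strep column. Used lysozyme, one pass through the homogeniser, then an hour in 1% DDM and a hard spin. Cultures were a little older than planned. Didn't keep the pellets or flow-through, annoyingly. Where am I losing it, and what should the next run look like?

My best bet is incomplete lysis, because older cultures trap cells in cellulose and one pass is rarely enough. Poor solubilisation comes next, with the column probably secondary.

1. Harvest younger, grow with about 0.1% (v/v) filtered Celluclast, and wash the cells well.
2. Homogenise three times at 15,000 to 20,000 psi, cold, with protease inhibitors. Check breakage microscopically.
3. Spin at 10,000 g, then collect membranes at 150,000 g for an hour, which also removes soluble biotinylated competitors.
4. Extract at 5 mg/mL protein, first comparing DDM with 1% LMNG/0.1% CHS on aliquots, for one hour and overnight.
5. Batch-bind at pH 8, preferably on Strep-Tactin XT, eluting with 50 mM biotin.

Blot equivalent, unboiled samples throughout. Signal in the low-speed pellet implicates lysis or cellulose trapping, in the detergent pellet extraction, and in the flow-through binding.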